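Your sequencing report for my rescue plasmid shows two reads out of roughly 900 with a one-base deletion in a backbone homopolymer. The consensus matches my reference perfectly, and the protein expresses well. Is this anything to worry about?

No, this is nothing to worry about. Two reads in 900 is about 0.2%, and one-base deletions in homopolymers are among the commonest sequencing errors, especially with nanopore reads. A meaningfully mixed prep would show the deletion in a much larger share of reads.

Even if those two molecules were real, such a rare backbone change would not affect your rescue. The consensus matches and the protein expresses well, so carry on with this prep without recloning or resequencing.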